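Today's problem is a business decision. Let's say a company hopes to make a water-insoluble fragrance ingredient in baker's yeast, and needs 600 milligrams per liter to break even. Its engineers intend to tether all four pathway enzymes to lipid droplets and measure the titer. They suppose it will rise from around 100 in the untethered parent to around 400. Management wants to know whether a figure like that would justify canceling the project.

A titer from a strain with several tethered enzymes can be severalfold above the parent's and still be less than half of what the best single tether gives. Think about what that means here. Twice 400 is 800, which is on the other side of break-even. The company could cancel a viable product.

We know this happens with the prodeoxyviolacein pathway in yeast with enlarged droplets, probably because the proteins compete for surface. But laboratories disagree, for reasons unknown, and in some pathways combinations do as well or a little better. You can't just double the number in the spreadsheet. You have to measure it.

Here is the work I would order. Tether just the enzyme with the most hydrophobic substrate, which will usually be number four. Make its anchor from the Erg1 or Tgl1 hairpin with one arm cut away, preserving the proline and positively charged residues of the hinge, since attachment needs that hinge. Use a terminus the enzyme can spare, and turn the enzyme toward the droplet's interior, which can about double the yield in cells compared with facing out.

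Give enzymes one, two and three their own separate trials, because tethering may help or hurt each. Keep those with water-soluble substrates facing the cytosol, or you may get no product. Confirm location by microscopy. Confirm direction by blotting gentle lysates after proteinase K treatment, which should destroy outward cargo and spare inward cargo.

Above all, run the parent, the best single fusion and the four-tether strain in one experiment, in triplicate, with equal gene copies and identical promoters. If four tethers lose, a blot of the key enzyme in the two tethered strains will tell you whether there is less of it.

So tell management that 400 would not yet justify canceling. Cost the project on the best single fusion, and substitute the four-tether titer only if it proves higher.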